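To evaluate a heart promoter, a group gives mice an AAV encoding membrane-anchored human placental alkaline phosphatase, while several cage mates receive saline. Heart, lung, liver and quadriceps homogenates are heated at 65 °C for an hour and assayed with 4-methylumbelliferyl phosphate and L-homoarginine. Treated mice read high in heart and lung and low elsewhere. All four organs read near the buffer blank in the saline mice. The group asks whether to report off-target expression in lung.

The saline lungs read near the blank, which shows that very little native lung phosphatase activity survives in this assay.

**1. Could the treated lung signal be endogenous activity that escaped suppression?**

That explanation deserves priority in mouse kidney, which can stay highly active after heat and L-homoarginine even without vector. A high kidney reading is therefore treated as probable background until vehicle kidneys and an independent readout show otherwise. Such background reveals itself by appearing in control animals too. Here the organ is lung and its own controls are low, so the ordinary interpretation holds. The added activity comes from the reporter.

**2. How should the group quantify the result?**

First, they convert each reaction slope to an enzyme amount using placental phosphatase standards. Second, they divide by the protein in the sample. Third, they calculate the treated mean minus the saline mean for each organ, with a confidence interval based on the individual mice. Finally, they compare net lung activity with net heart activity to describe how large the off-target expression is. Lung stays in the comparison. Routine staining of reserved tissue, whole and sectioned, with saline and known positive controls, can show where in the lung the reporter lies.

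**3. What can they conclude about the promoter?**

They should report expression in both heart and lung, so the construct is not heart-specific under these conditions. Before describing the promoter as inactive in liver or quadriceps, they should measure vector genomes there by qPCR. Genomes without expression support promoter restriction, whereas a lack of genomes means that the promoter was never tested in that tissue. The conclusions apply to the capsid, route and dose they used, because changing delivery can change which organs express the reporter.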